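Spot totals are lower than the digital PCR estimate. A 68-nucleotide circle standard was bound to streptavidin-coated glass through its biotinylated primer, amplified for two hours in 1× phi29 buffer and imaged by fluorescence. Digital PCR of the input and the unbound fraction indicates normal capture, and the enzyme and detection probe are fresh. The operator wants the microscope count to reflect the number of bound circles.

The likely cause is that products grown in plain buffer spread along the coating. Look for faint, misshapen objects with multiple peaks, which escape detection or get split. Prepare a new well and include 15% PEG 4000 throughout amplification (15 µl of 50% stock in a final 50 µl). Wash and stain normally. Expect bright, round spots, with close to one for every bound circle, and confirm this against input minus unbound circles. Do not substitute compaction oligonucleotides, which recover far fewer spots and bring no improvement alongside PEG.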